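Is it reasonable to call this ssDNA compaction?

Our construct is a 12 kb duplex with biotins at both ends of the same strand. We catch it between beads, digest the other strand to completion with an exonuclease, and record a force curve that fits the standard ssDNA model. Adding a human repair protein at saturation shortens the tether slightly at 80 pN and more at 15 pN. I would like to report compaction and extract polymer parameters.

Yes, it is. Shortening becomes ambiguous when ssDNA is made simply by force-melting a duplex, because the complement usually stays attached. A protein that couples the strands can then divide the load between them, shortening the tether by about 0.05 nm/nt at 80 pN without compacting anything. You digested the complement, so there is no second strand to take up load, and the ordinary interpretation holds.

Subtract the coated extension from the bare extension at each force, divide by the number of nucleotides, and report that as compaction at that force. A larger effect at 15 pN makes sense because tension opposes compaction.

For the parameters, equilibrate with protein at high force and release rapidly so that coverage stays roughly constant. Fit x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S), where S is the stretch modulus and kT = 4.11 pN·nm. Compare contour length L and persistence length p with your bare values. If you fit below about 10 pN, allow for secondary structure, since its disruption by protein lengthens the tether.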